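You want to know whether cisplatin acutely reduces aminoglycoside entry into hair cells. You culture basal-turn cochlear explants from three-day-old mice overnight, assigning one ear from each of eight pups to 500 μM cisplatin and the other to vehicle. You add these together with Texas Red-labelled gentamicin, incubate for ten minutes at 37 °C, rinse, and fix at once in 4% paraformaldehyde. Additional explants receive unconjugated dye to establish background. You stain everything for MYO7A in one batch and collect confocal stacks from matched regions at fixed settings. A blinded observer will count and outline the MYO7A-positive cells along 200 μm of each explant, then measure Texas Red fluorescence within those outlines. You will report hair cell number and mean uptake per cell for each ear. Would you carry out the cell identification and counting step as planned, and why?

Because MYO7A decides which cells enter my average, I need cisplatin to leave that selection alone. The drug is toxic to hair cells, and 500 μM is a high dose. If it removed the cells that took up the most gentamicin, or made their MYO7A too faint to recognise, I would measure only the remainder and could mistake their lower fluorescence for reduced entry.

The timing makes that very unlikely. Cisplatin-induced hair cell death develops over hours to days, whereas I am fixing after ten minutes. MYO7A is an abundant protein throughout the cell body, and there is little opportunity for it to be degraded or for cells to be expelled from the epithelium. Cisplatin could interfere with transduction channels within that time, but a cell with blocked channels would still stain and still be counted. That is an advantage of drawing outlines from MYO7A, since cells with little or no Texas Red remain in the analysis.

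Dissection and overnight culture may cost some hair cells, but this happens before treatment and should not favour either group. Pairing ears controls for differences between pups, and matching basal regions limits variation in uptake along the cochlea. One staining batch, fixed settings and a blinded observer leave little room for the outlines to differ systematically. With the usual spectrally separate label for MYO7A, Texas Red should not influence them either. Confocal sectioning limits the contribution from neighbouring supporting cells, and the unconjugated dye shows how much fluorescence to expect without gentamicin.

I expect similar counts in the two groups, and reporting them for each ear will expose any badly damaged explant. They will describe the population I measured, without saying anything about survival after longer exposure. A second hair cell marker or a cell death stain would add work to address a loss that has had almost no time to occur. I would carry out the identification and counting as planned, with high confidence, and compare uptake across the eight pairs of ears.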